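Dear colleague,

Some formulas for estimating dengue prevalence without confirmed diagnoses can return more than 100%. They treat patients' blood profiles as transferable between hospitals, and probably turn unrelated differences into extra cases. Confirmed local diagnoses are the way out.

Likewise, a voltage dye calibrated with exaggerated sodium and chloride permeabilities seems oversensitive, however neat the curve. Direct electrical control exposes this. Each estimate pays for a borrowed assumption.

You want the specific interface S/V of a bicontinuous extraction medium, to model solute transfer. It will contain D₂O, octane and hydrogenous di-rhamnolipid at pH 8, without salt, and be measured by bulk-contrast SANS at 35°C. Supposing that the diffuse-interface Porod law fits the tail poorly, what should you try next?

Your law carries a borrowed assumption too, that of one softened boundary. Coaxing such a model into agreement merely moves the misfit into its parameters. Here the unacknowledged signal probably comes from the sugar headgroups, depressing the roughness t and inflating S/V, so transfer per area would look too slow.

This formulation may have no Porod region, so don't narrow the window or float the background. Plot q⁴exp(q²t²)I against q. If a shoulder persists across reasonable backgrounds and t values, withhold t and the Porod area. Even a plateau makes them only apparent. Get the period d from a Teubner–Strey peak fit, and compare with S/V ≈ 14φ(1−φ)/d, where φ is the oil fraction. Use that estimate instead, but label it model-dependent, since it isn't a direct measurement like a diagnosis.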